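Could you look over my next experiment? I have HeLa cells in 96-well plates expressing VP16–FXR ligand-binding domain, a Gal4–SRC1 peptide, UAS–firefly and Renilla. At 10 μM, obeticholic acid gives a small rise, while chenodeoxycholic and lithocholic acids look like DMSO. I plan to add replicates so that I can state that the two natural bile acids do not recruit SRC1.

Spend that plate on adding RXR, because replicates could simply repeat a false negative. Although Gal4 handles DNA binding, FXR can need extra dimer partner before weaker bile acids show SRC1 recruitment in HeLa cells. Titrate RXRα plasmid, fused to neither Gal4 nor VP16, around 5 ng per well. Include zero and equalize DNA with empty vector. Treat after 24 hours, read a day later, and divide firefly/Renilla by the matching DMSO value. The gain is unpredictable, so find the lowest dose that responds reliably and judge all three ligands there.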